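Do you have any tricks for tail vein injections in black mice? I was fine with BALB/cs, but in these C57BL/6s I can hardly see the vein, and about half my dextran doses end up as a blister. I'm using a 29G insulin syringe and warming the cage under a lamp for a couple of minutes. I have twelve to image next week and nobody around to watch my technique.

Better warming will probably help most, as two minutes under a lamp is rarely enough. Give the mouse 5 to 10 minutes in a warming box at about 35 to 37°C, watching for overheating, then dip the tail in 40°C water for 30 to 60 seconds and inject straight away. Your 29G syringe is fine.

- Shine a small LED through the tail from below with the room dimmed. Roll the tail a quarter turn so a lateral vein is uppermost, and wipe it with alcohol.
- Hold the tail taut over your finger and start about a third of the way from the tip, leaving room to retry closer to the body.
- Use a fresh needle, bevel up and almost parallel to the skin, and advance only 2 to 3 mm. Most misses are too deep.
- Test with 10 µl without aspirating. It should flow easily and clear the vein. Stop at any resistance or swelling, and you've saved the dose.

Practise with saline this week if your protocol allows, limiting yourself to about three attempts per mouse. Filming from the side on your phone will show whether the needle shifts when you reach for the plunger.

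If you're still missing, retro-orbital injection of up to 150 µl under anaesthesia works well for dextran, so ask now about approval and training.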